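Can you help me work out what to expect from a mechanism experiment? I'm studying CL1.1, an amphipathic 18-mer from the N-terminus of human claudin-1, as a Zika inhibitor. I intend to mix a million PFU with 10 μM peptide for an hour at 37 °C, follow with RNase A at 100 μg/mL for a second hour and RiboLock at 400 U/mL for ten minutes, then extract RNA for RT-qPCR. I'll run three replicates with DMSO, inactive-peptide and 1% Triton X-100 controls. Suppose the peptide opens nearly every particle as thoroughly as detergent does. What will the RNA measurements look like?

The assay depends on the envelope shielding the genome from RNase. Once that barrier opens, the loosely organized flavivirus capsid offers little protection, and a single cut within the amplicon prevents that template from being detected. An hour with 100 μg/mL RNase A is ample for the job.

One possible complication is that the peptide inhibits RNase A, making opened particles appear intact. The enzyme is at about 7 μM against 10 μM peptide, so this would require tight, nearly stoichiometric binding that blocks almost all activity. Even 90% inhibition would leave the equivalent of 10 μg/mL, still plenty for the exposed RNA. Nothing about a membrane-active claudin fragment suggests such potent inhibition, so it is unlikely to affect the result.

The stopping step deserves a calculation too. One unit of RiboLock half-inhibits about 5 ng of RNase A, so 400 U/mL handles roughly 2 μg/mL, only a few percent of the enzyme present. This would matter if intact particles were then opened gently, because their RNA would also be digested. Standard guanidinium or phenol-guanidinium extraction, however, denatures RNase as it opens the virions. Protection therefore comes from prompt mixing with lysis reagent, and the intact controls should keep their signal.

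The peptide samples should show a large loss of viral RNA, close to the Triton control, while DMSO and inactive peptide remain high and similar to each other. A rough expectation is a hundredfold to thousandfold reduction, or about 7 to 10 cycles, possibly reaching the detection limit. The unopened fraction sets the residual signal: 5% remaining gives a shift of about 4.3 cycles, and 1% gives about 6.6, so the peptide may leave somewhat more RNA than Triton. The intact controls may fall below undigested input because virus stocks contain free RNA, making RNase-treated DMSO the appropriate baseline.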